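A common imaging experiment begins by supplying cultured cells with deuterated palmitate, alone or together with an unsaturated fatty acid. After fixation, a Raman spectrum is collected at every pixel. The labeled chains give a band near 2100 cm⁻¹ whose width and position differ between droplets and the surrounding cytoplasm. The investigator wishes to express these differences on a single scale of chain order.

Build the scale from two phospholipids, deuterated dipalmitoylphosphatidylcholine (DPPC-d62) and unlabeled dioleoylphosphatidylcholine (DOPC). Their mixtures span almost all the band shapes expected in such cells, including the narrow, low-wavenumber band of palmitate-loaded droplets. Blends of palmitic acid-d31 and oleic acid seem more natural, but miss this ordered state, probably because they mix incompletely. Restricting them to liquid compositions merely supplies disordered standards.

Let x be the DOPC/DPPC-d62 ratio. Dry chloroform solutions on calcium fluoride at x = 0 to 8 in steps of 0.5, and check that about ten positions per spot agree at room temperature. Crop to 2000–2300 cm⁻¹, remove the slope, normalize, and interpolate across x to obtain y(x). Fit each pixel as αy(x) + βb + γν + δ, where b is measured background, ν is wavenumber, and α and β are nonnegative.

Loaded droplets should fall near zero. Any that peak below pure DPPC-d62 are out of range. The value indexes order, not composition, and needs fresh validation outside fixed HeLa cells.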